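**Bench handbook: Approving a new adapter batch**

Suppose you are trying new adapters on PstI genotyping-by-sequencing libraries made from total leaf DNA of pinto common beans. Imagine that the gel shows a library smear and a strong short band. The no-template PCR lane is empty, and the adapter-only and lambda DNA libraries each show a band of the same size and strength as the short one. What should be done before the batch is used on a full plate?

Bean mitochondrial DNA can produce a band near 90 bp, but that requires plant template. Here, two libraries without bean DNA match the band while PCR alone is clean, so treat it as adapter dimer.

1. Titrate the adapters against a fixed DNA input, because excess adapters favor ligation to one another.
2. Clean up the ligations with beads to remove free adapters and short products before they amplify.
3. Repeat your normal PCR with the same controls to compare dilutions fairly.
4. Adopt the concentration that minimizes the band while retaining a strong smear, and keep your present extraction.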